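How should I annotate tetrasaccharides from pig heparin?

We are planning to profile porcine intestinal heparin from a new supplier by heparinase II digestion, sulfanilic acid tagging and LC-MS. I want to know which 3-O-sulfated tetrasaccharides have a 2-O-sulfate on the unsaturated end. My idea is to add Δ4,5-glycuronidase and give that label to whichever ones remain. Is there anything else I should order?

Your label would rest entirely on an enzyme doing nothing. In similarly tagged bovine mucosal digests, these tetrasaccharides often withstand glycuronidase without having a terminal 2-O-sulfate. That isn't established for porcine heparin, but don't presume it is exempt.

Order Δ4,5 2-O-sulfatase and begin there, using 20 milliunits at pH 7.0 for 24 hours at room temperature. To check your material, compare untreated, sulfatase and glycuronidase aliquots, confirming that the enzymes consume ΔIs-IIsglu and ΔIIs-IIsglu, respectively. Reserve your label for peaks that sulfatase turns into products 80 Da lighter.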